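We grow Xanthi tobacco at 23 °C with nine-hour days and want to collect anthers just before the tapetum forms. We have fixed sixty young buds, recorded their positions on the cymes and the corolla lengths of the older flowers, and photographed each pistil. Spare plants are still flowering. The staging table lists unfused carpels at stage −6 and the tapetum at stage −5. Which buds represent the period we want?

The usual approach is to call every bud with open carpels stage −6 and infer that it has no tapetum. However, carpels close slowly, and under short days the inner tapetum appears about two days before the tips fuse.

To see what follows, let the inner tapetum appear at age A and the carpels fuse at age F. Open carpels establish only that a bud is younger than F. Every bud fixed between A and F has both open carpels and a tapetum, so its anthers are placed about one stage too early. Locating A requires looking at the anthers and putting both organs on a common scale.

1. Section each bud and score carpel fusion, inner tapetum and outer tapetum separately. Touching tips with distinct epidermises count as unfused.
2. Measure pistil length, using sections below 3 mm.
3. Measure corollas daily on the spare plants, and choose a reference length R within exponential growth. Log length rises linearly with time, so lengths L1 and L2 bracketing R at times t1 and t2 give the crossing time t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1). Intervals between successive flowers' crossings are plastochrons. Average them by position, since they can double along a cyme.
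4. For each harvested cyme, find the youngest flower exceeding R, numbered n, with length Ln. If the next flower, of length Lnext, grows at a similar exponential rate, the plastochron index is n + ln(Ln/R)/ln(Ln/Lnext). Convert index differences into days to align cymes, then subtract successive plastochrons to age younger buds.
5. Plot each marker against age and pistil length, keeping buds that contradict the table. Reject any external marker found on both sides of A.

Collect at pistil lengths below those where the inner tapetum first appears. The two-day gap rests on limited evidence from one cultivar, and ages are uncertain by about a day, so let your own sections set the cutoff.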